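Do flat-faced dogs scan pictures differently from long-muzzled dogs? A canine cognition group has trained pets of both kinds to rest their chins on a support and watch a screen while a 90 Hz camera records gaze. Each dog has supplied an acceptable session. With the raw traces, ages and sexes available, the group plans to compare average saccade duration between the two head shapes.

Ordinarily, one would discard poor sessions and compare the remaining means. That leaves any imbalance in tracking inside the head-shape effect.

Longer saccades offer more opportunity for a gap. Suppose one of duration d goes undetected with probability kLd, where L is the percentage of invalid samples. Weighting durations by their survival probability, `1 - kLd`, gives, for small losses:

`observed mean ≈ true mean - k * variance(d) * L`.

The bias is thus roughly linear in L. Gaps concentrated around saccades increase k, so even mostly sub-1% losses deserve attention.

Accordingly, compute L per dog and fit `duration ~ head_shape + age + sex + L`, leaving L continuous. Include it even if facial anatomy causes the dropouts, since saccades missed by the camera still happened. Report the head-shape estimate before and after adjustment, plus the slope, all with confidence intervals.

This model is idealized, so plot duration against L and check that both kinds of dog overlap in loss. Without overlap, or if the difference vanishes, head shape and tracking remain unresolved explanations.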